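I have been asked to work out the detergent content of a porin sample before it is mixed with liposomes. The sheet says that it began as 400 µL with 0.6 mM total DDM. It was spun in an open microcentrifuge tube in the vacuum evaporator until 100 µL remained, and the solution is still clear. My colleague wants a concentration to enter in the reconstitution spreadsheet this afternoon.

Can I simply multiply by four? That would be unsafe after ultrafiltration, where retention depends on the device and starting concentration, whatever the micelle mass suggests. Dilute DDM slips through 50 kDa polyethersulfone, for instance, yet builds up over cellulose of the same rating. But this sample lost its volume by evaporation. There was no membrane and no filtrate, and DDM is not volatile, so it is all still in the tube. Ordinary scaling holds: 0.6 mM × 400/100 = 2.4 mM. I will enter that as the total, which amounts to 0.24 µmol.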